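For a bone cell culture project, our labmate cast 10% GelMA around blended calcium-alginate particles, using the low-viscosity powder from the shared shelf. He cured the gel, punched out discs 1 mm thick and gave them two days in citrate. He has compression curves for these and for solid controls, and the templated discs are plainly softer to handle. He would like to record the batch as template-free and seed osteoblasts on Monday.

Calling these discs template-free could mean seeding cells into pores that still hold alginate. Softness cannot settle the question, because partial and thorough leaching give similarly weak gels. Removing calcium liquefies the particles, but stock chains of roughly 170 kDa can still be inside after two days, probably caught by the surrounding network.

The remedy is to cut the chains to around 16 kDa before making particles. He should heat aqueous alginate at 20 mg/mL to 80 °C and stir it under a cover for three days. After dialysis against water through a 3.5 kDa membrane and freeze-drying, it can replace the shelf powder. The new, cell-free discs then need 48 hours in 55 mM sodium citrate in PBS at 37 °C and a thorough rinse.

Not every lab finds the same clearance, so approval should wait for a direct look. He should template pilot discs with fluorescein-tagged alginate, both shortened and untreated, and image them before and after the soak. Loss of signal at the center supports removal, although traces may go unseen.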